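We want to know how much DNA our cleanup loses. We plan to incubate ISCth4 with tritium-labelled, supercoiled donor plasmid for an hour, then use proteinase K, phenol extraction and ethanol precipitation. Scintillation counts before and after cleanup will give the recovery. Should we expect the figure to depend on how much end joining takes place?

Leftover protein often distorts DNA measurements, but you are counting a label that only the DNA carries.

Your mixture does pair an enzyme with a substrate form suited to a different step of its pathway, which can make it appear idle. ISCth4 integrates well into supercoiled DNA, yet needs linear donor to give detectable Figure-eight junctions. Your tubes may well contain almost none.

For that to mislead you, however, your readout would have to distinguish joined from unjoined molecules. Joining rearranges a strand without adding or removing label, and both forms precipitate in ethanol.

Expect the figure to reflect handling losses, whatever the extent of joining. Go ahead with the supercoiled plasmid, count matched fractions before and after cleanup in replicate tubes, and divide recovered counts by input counts.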